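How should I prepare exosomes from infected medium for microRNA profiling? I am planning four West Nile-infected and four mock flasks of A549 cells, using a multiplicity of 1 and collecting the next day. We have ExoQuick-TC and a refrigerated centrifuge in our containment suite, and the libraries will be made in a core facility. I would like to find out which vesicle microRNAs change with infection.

Heat the medium with RNase A already in it, before you precipitate. Untreated medium gives a pellet containing viral RNA that you could take for cargo. Heat alone is a tempting fix because the plaque assay turns negative, but traces of viral RNA remain. With the enzyme present during heating, the pellet tests negative by endpoint RT-PCR. That is established for one West Nile strain under the conditions you describe.

1. Clarify the medium at 5,000 × g for 1 hour at 4°C and keep the supernatant.
2. Add RNase A to 1 U/mL.
3. Heat at 56°C for 30 minutes. An hour also works, with no known advantage.
4. Spin at 3,000 × g for 15 minutes at 4°C.
5. Precipitate the supernatant with ExoQuick-TC.
6. Confirm inactivation by plaque assay before anything moves to lower containment.
7. Extract the pellet's RNA and test it for West Nile RNA by RT-PCR.

Put the mock flasks through every step too, or handling will be confounded with infection.

You can expect vesicles of about 100 nm that look intact, along with exosome markers and microRNA you can sequence. The proportion of the original cargo that survives has not been established, and losses common to all eight flasks will be invisible in your comparison.

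If your strain has not been tested this way, divide one infected harvest first and add RNase to both portions. Heat one and leave the other at 37°C, remembering that it stays infectious. Process them alike, add a spike-in at lysis for normalisation, and measure viral RNA and two or three host vesicle RNAs by RT-qPCR. You want viral signal only in the unheated portion, with similar host signals in both. Remaining viral RNA, or a steep or uneven host loss, is a reason to try a gradient or antibody capture. Otherwise, go ahead and send the core those preparations that test negative for viral RNA.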